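Dear colleague,

A microbiologist who gives mice Staphylococcus aureus, and later recovers the same sequence type, naturally assumes that the strain took hold. But standard typing reads just seven genes, and bacteria that arrived with the mice can match at all seven. A failed inoculation can then pass for a success.

Plankton ecologists have similar trouble. Primers trusted to detect only Pseudo-nitzschia also amplify a different diatom in Arctic water, giving a product of believable size and adding a false species. In both fields, an identifier admits candidates that nobody had tested it against. Now to your plan.

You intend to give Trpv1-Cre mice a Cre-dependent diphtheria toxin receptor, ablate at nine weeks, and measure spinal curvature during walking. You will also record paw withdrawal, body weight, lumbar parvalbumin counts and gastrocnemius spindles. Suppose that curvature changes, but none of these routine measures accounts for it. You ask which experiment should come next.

Your driver is another identifier with unlisted members. Like resident bacteria or the extra diatom, they would be entered under the intended name, and you might start pursuing a postural role for pain fibres that belongs to other neurons. There is one difference: your cells need only have matched once. Adult dosing doesn't undo earlier recombination, and adult TRPV1 staining won't reveal it.

Embryonic Trpv1 expression switches the receptor on in proprioceptors that serve back muscles and contact the median motor column. They are molecularly different from limb proprioceptors and scarce in lumbar ganglia, so your checks could miss their death. How many die remains to be measured.

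Next, count parvalbumin neurons at T6–T9, innervated endings in erector spinae, and VGLUT1 boutons on median versus lateral column motor neurons, all against treated littermates. Selective loss should reduce the back measures while sparing their limb counterparts.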